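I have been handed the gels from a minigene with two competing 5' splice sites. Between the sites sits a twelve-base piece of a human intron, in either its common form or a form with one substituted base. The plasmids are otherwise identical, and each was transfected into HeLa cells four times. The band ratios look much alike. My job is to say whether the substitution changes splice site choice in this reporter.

The comparator here is the common allele, and nobody needs it to be inert. I would worry if a published neutral insert stood for zero activity, because it can hide an intronic element that suppresses the proximal site, making an equally active candidate look silent. That would call for motif screening and several unrelated controls. My question concerns only the difference between two alleles, and I have both. I will calculate distal / (distal + proximal) for each transfection, run the usual t test, and report the difference with its confidence interval.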